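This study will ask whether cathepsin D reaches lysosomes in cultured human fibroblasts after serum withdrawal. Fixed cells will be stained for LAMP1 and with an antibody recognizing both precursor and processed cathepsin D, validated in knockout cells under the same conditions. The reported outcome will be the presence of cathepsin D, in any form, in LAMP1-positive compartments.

We will acquire confocal stacks at fixed settings, calculate each cell's three-dimensional Pearson correlation between cathepsin D and LAMP1, and summarize by independent culture.

A control containing precursor without detectable cleaved protein would be needed if we called structures processed because a precursor antibody missed them. For the phosphatase TRAP in MDA-MB-231 cells, that staining difference occurs even without detectable cleavage. Our outcome, however, assigns no isoform, and the knockout validation supports the protein's identity. We will therefore use the single cathepsin D antibody and report the localization as total cathepsin D.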